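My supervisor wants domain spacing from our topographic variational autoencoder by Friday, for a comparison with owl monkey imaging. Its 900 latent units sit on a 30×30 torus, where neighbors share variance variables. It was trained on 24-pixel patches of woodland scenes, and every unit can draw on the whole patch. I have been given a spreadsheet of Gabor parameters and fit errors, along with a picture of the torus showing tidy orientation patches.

Before measuring spacing, I need to know whether this torus can stand in for cortex. That requires smooth retinotopy throughout. Shared variance groups units that are active together, which may order position only locally. Several tidy patches could therefore overlap in the image and mix their orientations completely.

The spreadsheet lets me find out. After removing fits with mean absolute error over 12.5% of filter range, I'll scatter the units at their fitted x and y, with hue cycling over 180° and no smoothing. My verdict rests on that picture.

To support it, I'll divide orientation evenly four, five and six ways. For each group of M centers, I'll take the fractions p in B equal bins, with B near M, and sum p log(pB) over occupied bins. Ten thousand uniform draws of M points supply the reference. A middling sum means no detectable domains, and the bottom 5% means unusually even spreading. A large sum needs an orientation shuffle to rule out uneven placement.

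If I can detect realistically scattered synthetic domains with this many units, yet find none of ours, I have no spacing to report.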